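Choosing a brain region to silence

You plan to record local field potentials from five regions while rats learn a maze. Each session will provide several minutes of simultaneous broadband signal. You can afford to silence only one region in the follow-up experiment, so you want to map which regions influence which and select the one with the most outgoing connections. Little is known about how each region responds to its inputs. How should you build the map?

Run partial mutual information on mixed embedding (PMIME) before choosing a target, since these regions may interact nonlinearly. The usual tools, partial directed coherence (PDC) and the directed transfer function, can invent connections. In a simulated five-channel network, two quadratic links from one driver are enough to produce many false links despite phase-shuffled surrogate testing, while PMIME stays close to the true wiring. Similar errors here could send you to the wrong region.

1. Run PMIME on all five channels, using nearest-neighbour estimates and a maximum lag of 5 samples. Extend the lag if you expect longer delays.
2. Count each nonzero score as a connection.
3. Compute PDC and test it against 100 phase-shuffled surrogates at p < 0.05.
4. Compare the maps. A much denser, very different PDC map may point to nonlinearity, although this is not a validated test.
5. Simulate about 100 runs with your channel count, recording length and spectra. Give one driver two quadratic links at the greatest plausible strength, and prepare an all-linear control. Count each method's false and missed links.
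6. If PDC rarely invents links in either version, retain it for linear connections. Otherwise, standardise the channels and retry with iterative amplitude-adjusted surrogates. Adopt those changes if false links become rare and true linear links survive. If they do not, use PMIME.

Is this sure to work? No. Results differ between labs, and the reach of the problem in other networks is unsettled, which is why you need step 5. PMIME can also add an indirect link in a linear network, and it performs poorly when coupling is confined to frequency bands.

If coupling is both nonlinear and band-limited, or both methods fail the simulation, report the network as unresolved. Otherwise, choose your target from the map whose method passed.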